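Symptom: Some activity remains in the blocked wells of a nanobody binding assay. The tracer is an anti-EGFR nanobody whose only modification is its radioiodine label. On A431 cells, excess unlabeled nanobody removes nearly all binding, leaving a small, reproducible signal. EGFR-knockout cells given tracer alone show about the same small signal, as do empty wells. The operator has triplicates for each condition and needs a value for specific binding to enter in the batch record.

Assessment: The remainder is ordinary background, and the standard subtraction applies.

Blocking can mislead when a tracer carries a cell-penetrating peptide such as penetratin. Such a conjugate may bind substantially to cells without the receptor, and excess plain nanobody may remove part of that binding. In that case, negative cells must be tested with and without blocker, and their drop deducted from the drop on positive cells.

This tracer carries no such peptide. It also binds knockout cells no more than it binds empty wells, so there is no appreciable receptor-independent cell binding for the blocker to remove.

Action: Convert the counts to percent of added activity for a matched cell amount. Subtract the mean of the blocked A431 wells from the mean of the unblocked ones, and record the result as specific binding. For independent wells, its standard error is the square root of the sum of the two squared standard errors. Divide specific by total binding if the record asks for a fraction. No additional plates are needed.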